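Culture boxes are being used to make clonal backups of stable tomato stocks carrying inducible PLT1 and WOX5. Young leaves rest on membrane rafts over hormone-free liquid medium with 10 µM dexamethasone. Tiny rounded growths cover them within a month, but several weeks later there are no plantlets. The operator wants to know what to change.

The likely problem is induction through the whole medium, which leaves these lines with masses of arrested globular structures. Restart with fresh leaves on solid medium without dexamethasone or hormones. Top each leaf with an alginate bead presoaked in 10 µM dexamethasone, touching only its upper face. Fewer embryos will form, but these can develop into complete plants when removed at the cotyledonary stage and grown without inducer. This remedy has only qualitative support, so keep one original box for comparison and count cotyledonary embryos and rooted plants per leaf.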